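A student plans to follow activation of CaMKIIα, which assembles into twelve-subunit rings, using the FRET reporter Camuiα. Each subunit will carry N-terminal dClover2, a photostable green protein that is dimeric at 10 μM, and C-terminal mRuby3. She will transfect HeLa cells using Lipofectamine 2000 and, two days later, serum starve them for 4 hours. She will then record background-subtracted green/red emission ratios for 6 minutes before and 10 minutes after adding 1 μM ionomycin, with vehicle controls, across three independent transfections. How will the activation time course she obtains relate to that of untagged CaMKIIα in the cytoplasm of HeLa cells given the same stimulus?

Camuiα reports kinase opening as a rising green/red ratio, provided its tags leave the enzyme undisturbed. Dimerization at 10 μM might be tolerable on a lone protein, but each ring holds twelve dClover2 tags at roughly millimolar local concentration. Tags can therefore pair within rings, constraining the movement being measured, and form multiple contacts between rings, favouring aggregates. Both can alter FRET and the response to calcium/calmodulin, and neither vehicle controls nor replication corrects this. She may see an ionomycin response, but its size and kinetics cannot be taken as those of untagged cytoplasmic CaMKIIα. She should switch to a monomeric donor such as mClover3 and confirm diffuse fluorescence.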